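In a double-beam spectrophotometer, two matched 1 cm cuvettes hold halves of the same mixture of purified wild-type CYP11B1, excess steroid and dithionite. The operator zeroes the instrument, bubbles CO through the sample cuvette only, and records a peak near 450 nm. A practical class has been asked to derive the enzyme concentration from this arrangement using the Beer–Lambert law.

The instrument reports sample absorbance minus reference absorbance, so the derivation begins by listing the species in each beam.

First, write total enzyme as T = R + U, where R is reduced and U is unreduced, all in mM. For CYP11B1, U remains appreciable after dithionite treatment despite saturating steroid.

Second, note that CO reacts with R alone. At any wavelength, the sample absorbs ε(CO)R + ε(ferric)U, while the reference absorbs ε(ferrous)R + ε(ferric)U.

Third, subtract. The U terms vanish, giving ΔA450 − ΔA490 = 91R. The trace thus measures R and says nothing about U. It can be steady and free of a 420 nm peak while falling well short of T. The usual size of that gap is unknown, so finding T takes a new measurement.

Fourth, make U negligible. Prepare about 1 µM fresh enzyme with 5 mM Cymal-5 as a substitute for the steroid. This detergent allows wild-type enzyme to convert fully, a property that cannot be assumed for other detergents or for variants.

Fifth, make any remaining U visible by filling the reference cuvette with matched solution lacking enzyme. Record these absolute spectra before dithionite, after dithionite, and after gentle CO bubbling until the 448 nm peak stops rising. Work promptly, as the complex is unstable. A residual 392 nm peak means U persists, while growth at 420 nm points to inactive enzyme. Either makes the answer a lower limit. Otherwise, subtract the reduced scan and obtain T = (ΔA450 − ΔA490)/91.

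Sixth, consider the opposite case, R = 0. Withhold dithionite from another portion and add 400 µM 11-deoxycorticosterone. With a Kd of 15 µM, occupancy is 400/415, or about 96%. Provided the protein is pure and shifts cleanly to high spin, T = A393/96. This borrows a general P450 coefficient and may include inactive heme, but serves when reduction fails.

Finally, multiply both estimates by their dilutions and compare them.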